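**Setting focused ultrasound intensity for awake sheep**

When moving 250 kHz transcranial focused ultrasound from anesthetized to awake sheep, it is natural to keep similar intensities. Yet most awake, unrestrained ewes show signs of disturbance, such as head shaking or sudden movement, even after acclimation to mock headgear. This happens with suppressive pulsing (0.5 ms bursts, 5% duty cycle) at 13.7 W/cm² in situ spatial-peak pulse-average intensity (Isppa), despite negligible predicted brain and skull heating. It also happens with excitatory pulsing (70% duty cycle, 200 ms) at 20.5 W/cm², though a sizable minority tolerate that setting. The link to intensity is less certain, as it rests on informal observation without sham controls.

The cause isn't established. Scalp sensation is one possible explanation, though the sheep may instead be startled by audible pulsing. Don't assume that the reaction means pain.

Titrating each animal before collecting data works. Estimate in situ Isppa as free-water Isppa times 0.256 for sheep skull at 250 kHz. Test each pulsing scheme separately, using about ten seconds of suppressive sonication or five 200 ms excitatory sonications, and lower the intensity until the animal stays undisturbed. Expect most to end near 5 W/cm², about a third of the suppressive starting value or a quarter of the excitatory one, and an occasional animal much lower. Treat this as a planning figure rather than a tolerance limit.

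Suppression still works at tolerated doses. During treadmill walking, one minute of sonication to motor cortex or thalamus lowers contralateral gastrocnemius electromyography (EMG) amplitude by roughly 5%, with recovery within two minutes. Most sheep respond at each target, and step counts do not change. Confirm the effect with bilateral EMG in 30-second segments, randomizing on-target, off-target and no-ultrasound sessions. Excitation typically evokes contralateral EMG responses in under a tenth of trials and produces no visible hind-limb movement, so don't count a sudden jerk as motor stimulation. Responses show no clear dependence on intensity across animals, so don't assume that a higher dose works better.

Repeated sessions at tolerated doses leave brain histology normal, but that says nothing about the scalp. Reassess tolerance for males, restrained animals, other frequencies and other species.

If you need a higher dose, video brief, randomized trials of sham, tolerated and original intensities within approved welfare limits, and score them blind. This shows whether reactions track dose or instead reflect handling or fade with exposure. Keep the original intensity for a sheep that stays undisturbed by it, and otherwise run that animal at its own tolerated dose.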